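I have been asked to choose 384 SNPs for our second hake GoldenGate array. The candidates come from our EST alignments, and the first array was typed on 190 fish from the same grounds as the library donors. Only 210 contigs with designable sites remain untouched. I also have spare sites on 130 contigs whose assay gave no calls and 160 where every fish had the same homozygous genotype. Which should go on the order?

I could pool the spare sites and sort by design score, but that score predicts whether the chemistry works, and I also need the variant to exist.

An assay with no calls probably had an intron or variant under an oligo, which another site can escape. A clean monomorphic result worries me more, because the erroneous reads or rare haplotype behind it may support that contig's other predictions too.

So I will give the 210 untouched and 130 failed contigs equal priority, avoiding the failed oligo sites. Monomorphic contigs get only the last 44 slots, however well they score. Throughout, I will prefer more than two minor-allele reads from different fish, although that cutoff is untested and favours common alleles.

Yield is assay success multiplied by the polymorphic fraction of working assays. I will forecast our first array's yield for 340 slots and two-thirds of it for the rest. The evidence for that ratio is thin, so afterwards I will calculate both rates for each group, with binomial confidence intervals.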